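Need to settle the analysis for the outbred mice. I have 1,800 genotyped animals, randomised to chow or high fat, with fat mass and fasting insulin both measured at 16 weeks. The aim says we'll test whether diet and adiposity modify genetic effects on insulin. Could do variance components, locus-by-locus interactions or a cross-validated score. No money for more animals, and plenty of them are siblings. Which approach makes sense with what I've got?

I'd make variance components the primary analysis, with diet as the main modifier. Pooling signal across the genome makes good use of 1,800 mice, and siblings on different diets add information.

1. Fit log insulin with diet, sex and batch as fixed effects, and kinship, kinship-by-diet, cage and litter as random effects. Allow separate residual variances by diet, or greater spread on high fat can masquerade as interaction. A bivariate model in GCTA or sommer gives each diet's genetic variance and their correlation, separating amplified effects from different ones. Simulate on your actual kinship matrix first, as intervals may be wide.

2. Analyse adiposity second, using fat mass centred within diet and retaining the diet terms. Let residual variance change with fat mass too. Word this aim as an association, since fat mass is heritable, affected by diet and measured alongside insulin. Leave it out of the primary model because it is a mediator.

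3. Run a secondary locus-by-diet scan with leave-one-chromosome-out kinship and thresholds from about 1,000 parametric bootstraps. Expect only large effects. If the variance estimates are uninformative, testing just the main-effect QTLs is a useful fallback.

I'd skip the score unless prediction becomes a goal. It would be noisy at this size, and you would need to hold out whole families to stop siblings inflating its accuracy.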